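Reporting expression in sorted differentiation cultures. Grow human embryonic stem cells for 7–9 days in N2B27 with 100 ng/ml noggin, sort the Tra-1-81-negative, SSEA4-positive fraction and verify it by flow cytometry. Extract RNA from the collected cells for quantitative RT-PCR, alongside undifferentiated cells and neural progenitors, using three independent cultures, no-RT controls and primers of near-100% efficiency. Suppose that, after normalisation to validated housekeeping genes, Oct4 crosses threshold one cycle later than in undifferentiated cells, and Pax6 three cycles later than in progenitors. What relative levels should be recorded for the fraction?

Let's start with what the comparative threshold method was built for: intact RNA from reasonably uniform samples, with reference genes that hold steady and a product that doubles each cycle. We have freshly collected cells, validated housekeeping genes and primers of near-100% efficiency, so the main requirements are met. Differentiation can shift reference genes, but that is what the validation addresses, and the no-RT controls cover genomic DNA.

The method also quietly assumes that the amplicon represents the transcript we mean. Human Oct4 has transcribed pseudogenes and alternative isoforms, which a no-RT control would not reveal. Could they explain our signal? They would have to supply a substantial part of a level that is half that of undifferentiated cells, where authentic Oct4 is very abundant. Such background matters when we chase traces of expression, but it is unlikely to matter only one cycle below the stem cell reference.

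Next we can ask whether the sorted fraction is uniform enough. Might stray undifferentiated cells supply the Oct4? If the other cells expressed none, roughly half the RNA would have to come from those contaminants. A sort verified by flow cytometry should leave only a few percent, which is far too little. We still obtain a population average, so we cannot say that each cell expresses both genes, but that does not alter the number we record.

With doubling at each cycle, we take two to the power of minus the normalised delay. We should record Oct4 at about 0.5 times the level in undifferentiated cells, and Pax6 at about 0.125 times, or one eighth of, the level in neural progenitors. We name the calibrator beside each figure, since the two values cannot be compared directly. The pattern fits an early intermediate population in which Oct4 is falling and Pax6 is still well below its progenitor level.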